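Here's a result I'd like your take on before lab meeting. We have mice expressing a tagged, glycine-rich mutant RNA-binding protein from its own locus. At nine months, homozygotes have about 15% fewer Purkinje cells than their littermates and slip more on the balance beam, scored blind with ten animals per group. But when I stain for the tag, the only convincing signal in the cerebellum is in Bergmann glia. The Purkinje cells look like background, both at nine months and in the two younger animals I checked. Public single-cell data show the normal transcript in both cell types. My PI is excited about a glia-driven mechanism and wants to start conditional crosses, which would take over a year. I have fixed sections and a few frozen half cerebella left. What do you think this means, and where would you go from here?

I wouldn't yet conclude that this is glia-driven. The phenotype sounds credible, and Bergmann glial dysfunction can kill Purkinje cells, but that interpretation rests on a negative stain in cells that normally express the transcript.

My first suspicion is that the protein is there but hard to detect. Glycine-rich proteins can form assemblies that bury a tag, and Purkinje autofluorescence can hide a weak signal. Alternatively, the mutant may be degraded or lose its tag in Purkinje cells, so they could be dying from loss of function or an untagged fragment. Selective glial expression comes third. Loss of the positive cells is unlikely to explain it, since 85% remain and the younger animals look the same.

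I'd start with the sections, comparing citrate at pH 6, Tris-EDTA at pH 9 (both 20 minutes at 95°C), and heat retrieval followed by five minutes in 80 to 90% formic acid. Use DAB or far-red tyramide detection, with untagged littermates in every condition. Alongside, stain both genotypes with an antibody against the protein itself, plus calbindin. Signal appearing after retrieval suggests masking, while native signal without tag suggests masking or cleavage. Purkinje staining in wild types that disappears in mutants could mean loss of protein, but both antibodies need enough accessible epitope in fixed tissue, so they can fail together. Long poly(proline-arginine) in knock-in mice can escape both kinds of stain yet be detectable in denatured lysate. Your protein may behave differently, so check with RNAscope for the transcript and denatured extracts for the protein.

For the extracts, homogenise one or two frozen halves per genotype in RIPA, solubilise the pellets in 8 M urea, and blot both fractions with both antibodies. This can reveal insoluble protein or fragments, though not their cell type. If Purkinje cells stay blank, use the rest for laser capture and mass spectrometry, checking glial markers for contamination. Without that, report their protein status as unknown.

At lab meeting, I'd propose four to six weeks of these checks while you source the Cre lines. If the protein still looks glial by methods other than staining, the crosses are justified, with a Purkinje arm such as Pcp2-Cre alongside an inducible glial driver. Check recombination with a reporter, because constitutive GFAP-Cre lines often hit granule neurons too.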